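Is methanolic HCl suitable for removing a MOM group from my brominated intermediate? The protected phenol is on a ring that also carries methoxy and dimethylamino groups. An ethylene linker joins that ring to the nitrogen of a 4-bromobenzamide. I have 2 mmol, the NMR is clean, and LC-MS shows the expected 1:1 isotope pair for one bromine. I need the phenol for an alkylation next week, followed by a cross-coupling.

Your bromine is on the benzamide ring, insulated from the donor groups by a saturated linker. HCl can cause bromine loss or replacement by chlorine when the brominated carbon is itself electron-rich enough to be protonated, typically para to hydroxyl and ortho to an amino group. Yours is para to an electron-withdrawing carbonyl, and your electron-rich ring has no bromine to lose.

Go ahead with methanolic HCl. Stir at room temperature until the starting material is consumed, evaporate, and characterize as usual. Allow extra base for the hydrochloride in your alkylation.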